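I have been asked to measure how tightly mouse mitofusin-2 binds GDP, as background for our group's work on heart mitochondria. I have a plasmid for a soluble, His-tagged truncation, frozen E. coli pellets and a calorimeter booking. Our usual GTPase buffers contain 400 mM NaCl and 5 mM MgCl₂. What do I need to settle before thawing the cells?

My titration needs vacant sites. In our usual buffers, truncated human MFN2 keeps bacterial nucleotide and emerges mostly dimeric, because it releases GDP slowly and its dimers outlast hydrolysis. Similar behavior here would lower my apparent stoichiometry. The evidence covers only one human construct and its mutants, so I will first denature some of a small mouse preparation and look for GDP and GTP by ion-pair reversed-phase HPLC at 254 nm.

If they appear, I will both omit magnesium and raise the salt. Working at 4 °C in HEPES, pH 7.5, with 2.5 mM β-mercaptoethanol, I will use 1 M NaCl for lysis and Ni-NTA, then 800 mM for overnight dialysis. Magnesium and KCl will enter only at gel filtration, in 20 mM HEPES, 150 mM KCl and 5 mM MgCl₂, without DTT for calorimetry.

Before titrating, I will check that the protein stays soluble and is monomeric by light scattering. I will also repeat the HPLC, since a monomer can still hold GDP.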